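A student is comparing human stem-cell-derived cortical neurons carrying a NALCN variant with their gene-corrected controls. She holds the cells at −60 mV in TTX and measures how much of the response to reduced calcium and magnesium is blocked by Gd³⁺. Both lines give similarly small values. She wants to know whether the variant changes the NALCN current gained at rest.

Estimate each cell's response near −100 mV and scale it to rest before comparing the lines.

Question 1: Why might the original comparison miss a difference?

Answer: In neocortical neurons, reducing divalents can activate a Gd³⁺-sensitive outward current that counteracts NALCN around rest. Small net responses could therefore hide substantial, unequal NALCN currents. Whether these human cells share that current is uncertain, so she must check.

Question 2: What should she record and calculate?

Answer: She should step through −100 to −50 mV in every solution and find D(V), the divalent-dependent change without Gd³⁺ minus that with it. Reversal much below 0 mV signals interference. If D(V)/V is steady across the most negative steps, her resting estimate is 0.6 × D(−100). Otherwise, it remains unresolved.

Question 3: Is this the most current that NALCN could contribute?

Answer: No. The calculation treats conductance as constant, but NALCN in cell lines can lose conductance at negative voltages, so the true gain could be considerably larger. Inward current that fades during a step is a warning, although its absence proves little. Gd³⁺ is also nonselective, so overestimation remains possible without a knockout control.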